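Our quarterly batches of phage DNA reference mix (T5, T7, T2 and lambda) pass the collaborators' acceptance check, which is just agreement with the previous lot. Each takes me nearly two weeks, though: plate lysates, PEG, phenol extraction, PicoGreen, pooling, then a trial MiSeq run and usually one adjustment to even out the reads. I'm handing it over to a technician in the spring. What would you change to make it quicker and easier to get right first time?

I'd stop making it quarterly. Make one large lot to cover two or three years, balance it once, and freeze single-use aliquots. Phage DNA keeps for years in TE at −80 °C, ideally at 10 ng/µL or more in low-binding tubes. Each quarter's job then becomes thawing one aliquot, checking concentration and integrity, and shipping the others.

Make that lot with the technician before spring, and keep the four DNAs separately as well. Buy the lambda DNA if the strain matches, and grow T7, T5 and T2 in liquid culture, which scales more easily than plates. A phage DNA kit could replace phenol, but for such an occasional job I'd keep the extraction you trust.

To get the pool right first time, look through your past adjustments. If they consistently go the same way, build that correction into the recipe. T2 is the likeliest to need one, because its glucosylated, hydroxymethylated DNA may read low with dyes, so you add more than intended. Ligation preps tend to show that as extra reads, while tagmentation can mask it. To check whether PicoGreen is affected, divide absorbance concentration by dye concentration for each stock, free of RNA and phenol. If T2's ratio is, say, three times the others', start with a third as much for a ligation prep.

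If the adjustments vary, suspect sampling of viscous DNA. Let stocks dissolve overnight, quantify independent dilutions in triplicate, and pipette at least 10 µL of each. Confirm the pool on a shared run before aliquoting.

Agreement with only the previous lot lets small shifts accumulate unnoticed, so reserve aliquots of one lot as a permanent reference. Sequence it alongside each new lot, with tolerances agreed with your collaborators, and split it between two freezers.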